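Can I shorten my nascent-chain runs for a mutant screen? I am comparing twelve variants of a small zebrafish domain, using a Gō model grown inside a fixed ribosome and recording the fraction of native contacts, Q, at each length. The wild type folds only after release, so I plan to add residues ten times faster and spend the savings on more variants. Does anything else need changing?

Validate that speedup first, because it can inflate Q. Even a protein that folds after release must move along the tunnel during synthesis. Residues arriving faster than the chain clears apparently crowd together and form extra contacts.

Run 30 to 50 independent trajectories at both intervals and overlay mean Q against length, with error bars. Accept the shortest interval that agrees with one tenfold longer. If faster growth gives higher Q, slow down. The evidence is narrow and supplies no universal threshold, so your own comparison has to decide.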